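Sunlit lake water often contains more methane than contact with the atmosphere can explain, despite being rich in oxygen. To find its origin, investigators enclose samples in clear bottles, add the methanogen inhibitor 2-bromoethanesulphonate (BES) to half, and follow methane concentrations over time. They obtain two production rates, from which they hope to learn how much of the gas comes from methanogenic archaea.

Simple subtraction assumes that BES stops methanogens and changes nothing else. Yet in such water it can raise methane production, occasionally more than tenfold. The proper balance is

control rate − BES rate = eM − S,

with M the methanogenic rate, e the fraction inhibited and S the net production induced in other processes. Because S can exceed the whole control rate, equal rates place no ceiling on M. Neither better replication nor proof of inhibition separates the terms.

Attribution therefore requires independent evidence. Quantify mcrA and methanogen 16S rRNA, as both genes and transcripts, before and after incubation, above all in unamended water. Sensitive assays that find nothing support a small contribution. Expression accompanied by a decline under BES supports some contribution without establishing its size. Isotopically light methane is insufficient, since the stimulated source can also fall below −55‰.

Cancellation is a deduction from the balance, and the mechanism of stimulation remains uncertain. Repeat incubations on several dates, apply no standard correction, and report only the net BES effect when independent measurements are lacking.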